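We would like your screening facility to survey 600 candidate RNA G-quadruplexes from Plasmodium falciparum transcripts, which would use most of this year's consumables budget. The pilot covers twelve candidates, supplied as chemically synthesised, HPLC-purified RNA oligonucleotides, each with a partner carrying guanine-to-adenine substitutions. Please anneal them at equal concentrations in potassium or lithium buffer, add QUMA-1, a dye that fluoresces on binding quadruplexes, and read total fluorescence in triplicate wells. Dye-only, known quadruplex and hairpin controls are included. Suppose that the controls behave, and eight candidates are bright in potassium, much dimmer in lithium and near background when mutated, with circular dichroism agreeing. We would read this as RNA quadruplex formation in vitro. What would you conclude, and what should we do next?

Before spending that budget, let's ask whether anything other than a quadruplex could produce this pattern. A light-up dye is useful when its brightness reflects the fold, and Plasmodium sequences are unusually rich in A and U, so the dye might be responding to unfamiliar flanks or hairpins. But the mutant partners keep those flanks and go dark, and the hairpin control behaves. Ordinary base pairing also has little reason to prefer potassium so strongly over lithium, whereas stacked guanine quartets do.

Could the dye be creating the structure it reports? Ligands can stabilise quadruplexes, but circular dichroism, normally recorded without dye, agrees. Its spectrum alone can be ambiguous for RNA, yet here it comes with both cation dependence and guanine dependence. A direct effect of the salt on fluorescence is covered by the dye-only wells and the mutants.

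What about the material? Total fluorescence cannot tell which molecule in a well is glowing, which would matter in an extract or a transcription reaction containing template and side products. These are purified synthetic RNAs at equal concentrations, so there is no plausible hidden source for eight sequence-specific signals.

Some oligonucleotides could assemble from several strands, and short fragments may fold differently within full transcripts or inside the parasite. Those possibilities would matter for a claim about intramolecular folding or biological function. Your claim is quadruplex formation in vitro, and a structure made of several strands still qualifies. Likewise, the four remaining candidates might fold weakly or bind the dye poorly, but that does not undermine the positives. Eight of twelve is simply too small a sample to promise the same hit rate across 600.

Finally, does scaling up change the assay? The survey would use the same kind of RNA and the same readout, and the pilot has shown that these give clear discrimination on your own sequences.

I would conclude with high confidence that these eight RNAs form quadruplexes under the tested conditions. Let's proceed with the 600 using the pilot's design.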